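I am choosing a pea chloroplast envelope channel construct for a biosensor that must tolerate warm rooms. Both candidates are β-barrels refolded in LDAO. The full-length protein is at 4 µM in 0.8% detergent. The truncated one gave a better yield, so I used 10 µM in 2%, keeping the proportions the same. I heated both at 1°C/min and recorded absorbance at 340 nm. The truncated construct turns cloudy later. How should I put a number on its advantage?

Subtracting the two midpoints would credit the truncation with a shift that sample composition could have caused. Your ratios match, but the truncated sample contains 2.5 times as much of both components. More protein alone tends to lower the midpoint, yet raising protein and detergent together can increase it. The extra detergent apparently protects more than the extra protein harms, even when micelles already far outnumber barrels.

Here is what I would do.

1. Record both concentrations and their molar ratio. Since 1% LDAO is about 43 mM, both samples are near 8,600:1.
2. Make two series with the plentiful construct. In one, hold LDAO at 1% and use 5, 10, 15 and 25 µM protein. In the other, pair 2.5, 5, 7.5, 10 and 20 µM with 0.5, 1, 1.5, 2 and 4% LDAO. This is the essential step, because the series can trend in opposite directions.
3. Before heating, check folding by circular dichroism and look for oligomers, especially where detergent is scarce.
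4. Scan both series at 0.5, 1, 2 and 5°C/min, reading 340 nm against blanks with matching detergent. Expect faster heating to delay clouding.
5. Fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], with baseline A0, amplitude ΔA, apparent midpoint Tm and width w. Report no midpoint where there is no transition.
6. Plot Tm against concentration and rate. Pick a low protein concentration with good folding, a finished transition and linear trends, perhaps 5 µM in 1% LDAO at 1°C/min. Compare the constructs with all three settings identical.
7. Repeat with independent refoldings and run circular dichroism melts at 215 nm. Their midpoints may lie several degrees above the scattering values, so report them separately.

A difference that survives is your answer, although irreversible aggregation cannot give equilibrium stability. Evidence for these concentration trends is narrow, so let your own series establish their direction and size.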